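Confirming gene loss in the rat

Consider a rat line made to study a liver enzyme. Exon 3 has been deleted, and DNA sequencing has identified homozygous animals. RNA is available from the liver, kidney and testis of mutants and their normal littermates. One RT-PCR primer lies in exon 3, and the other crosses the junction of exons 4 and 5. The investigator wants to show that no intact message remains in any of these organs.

A true null can give a normal-sized band in this assay. Mammalian genomes contain retrocopies, which are spliced mRNAs reinserted as DNA. A recent copy keeps both primer sites, junction included, and survives the deletion. If it is transcribed, its product appears despite DNase treatment and clean no-RT controls.

Begin, therefore, by searching several rat assemblies with the spliced mRNA for intronless matches, including inside other genes' introns. If none fits the primers, expect blank mutant lanes. Otherwise, align the copies with the parent and choose an enzyme that cuts only the parental amplicon.

Run digested and undigested products from both genotypes, with pure parental product to confirm complete cutting. Fragments that appear in normal rats and vanish in mutants show that the intact message is gone. Uncut material in normal rats can include heteroduplexes. Sequence several clones of any mutant band and match them to genomic loci. Parental sequence suggests contamination, misgenotyping or incomplete deletion. Test for exon skipping separately, with primers outside the deletion.

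How often copies interfere is unknown, so check each gene.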